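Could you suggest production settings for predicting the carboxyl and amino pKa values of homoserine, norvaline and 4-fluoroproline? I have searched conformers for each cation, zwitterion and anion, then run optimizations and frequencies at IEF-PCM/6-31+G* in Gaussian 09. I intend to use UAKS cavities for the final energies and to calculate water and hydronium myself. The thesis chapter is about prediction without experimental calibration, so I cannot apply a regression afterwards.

Each of your pKa values will come from energy differences between differently charged solutes, each enclosed in a cavity in a dielectric. Some electron density lies outside that cavity, particularly for zwitterions and anions, and solvent models treat it differently. Default IEF-PCM can leave you about two units high. D-PCM with explicit compensation for the escaped charge appears to remove much of that bias.

1. Keep your geometries and thermal corrections.
2. Run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` single points, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the extra PCM section. Resist enlarging the basis.
3. Verify that the compensation appears in the output, since the benefit depends on it. Look for the cavitation, dispersion and repulsion terms too.
4. Treat water and hydronium identically. For HA + H2O → A⁻ + H3O⁺, calculate pKa = ΔG/1.364 − 1.74, using kcal/mol, 298 K and 1 M for all species.

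Allow for remaining errors of one to two units. These settings have little independent validation, so run serine and proline alongside as checks.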